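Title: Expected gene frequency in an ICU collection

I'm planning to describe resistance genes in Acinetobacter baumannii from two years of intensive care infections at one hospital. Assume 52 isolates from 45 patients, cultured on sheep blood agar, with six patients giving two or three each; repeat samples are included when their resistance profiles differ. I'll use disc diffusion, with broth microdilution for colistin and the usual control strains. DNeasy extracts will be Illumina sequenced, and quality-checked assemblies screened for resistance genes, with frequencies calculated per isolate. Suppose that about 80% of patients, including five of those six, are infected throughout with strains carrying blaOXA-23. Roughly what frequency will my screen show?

An assembly-based screen scores each isolate as positive if its contigs contain a sufficiently complete match to the gene. Sheep blood agar does not select for carbapenem resistance, and DNeasy extraction recovers both chromosomal and plasmid DNA, so blaOXA-23 should be represented wherever it resides. Flanking insertion sequences can break up short-read assemblies, but the gene itself is only about 820 bp and normally assembles intact. It is also readily distinguished from the intrinsic blaOXA-51-like genes. Detection should therefore track carriage closely.

Because you calculate frequency per isolate, patients with repeat samples count more than once. That could shift the result if repeats made up much of the collection and came from patients with unusually high or low carriage. Including repeats only when their resistance profiles differ could also favour unusual strains. Here, though, there are just seven extra isolates, and carriage among the repeat patients is five in six, or 83%, almost the same as in the whole group. Those five carry the gene throughout, whatever else changes in their profiles.

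You can work out the counts directly. Eighty percent of 45 patients is 36 carriers. Five are repeat patients, leaving 31 carriers among the 39 patients who give one isolate each. The six repeat patients supply the remaining 13 isolates, so five give two and one gives three. Assuming the sixth patient is negative throughout, the five carriers contribute 10 or 11 positive isolates, depending on who gives three. The total is 41 or 42 of 52, or 79% to 81%. Even if the sixth patient had a positive isolate or two, the figure would move by only a few percentage points.

Your screen should show blaOXA-23 in about 80% of isolates, essentially the same as the frequency per patient.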